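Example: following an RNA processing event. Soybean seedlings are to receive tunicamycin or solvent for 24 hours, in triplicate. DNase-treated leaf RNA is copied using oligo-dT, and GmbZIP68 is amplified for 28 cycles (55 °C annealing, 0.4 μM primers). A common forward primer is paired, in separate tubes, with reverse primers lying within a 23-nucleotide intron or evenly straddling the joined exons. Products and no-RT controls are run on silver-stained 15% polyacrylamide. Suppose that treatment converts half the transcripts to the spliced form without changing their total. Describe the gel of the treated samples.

Let's start with what we borrow from ordinary splicing assays: both RNAs must be copied, and each primer must distinguish them. This intron is removed by IRE1 from an already polyadenylated message, so oligo-dT captures both forms. Genomic DNA could mimic unspliced RNA, but we have DNase and no-RT controls for that.

Could the junction primer also amplify unspliced cDNA? With an even split, only about ten bases, plus perhaps a few from the similar cleavage sites, pair at its 3′ end. That should prime poorly at 55 °C, and it would have to rival a perfect match to mislead us. The intron primer has no site in spliced cDNA. Since each tube amplifies essentially one form, we also expect no appreciable mixed heteroduplexes.

So we should see one band in each treated reaction, in all three replicates: unspliced product with the intron primer and spliced product with the junction primer. The no-RT lanes should lack both. The unspliced product will be roughly ten base pairs longer, depending on primer placement. Compared with solvent, the spliced band should appear or strengthen, and the unspliced band may weaken, although endpoint PCR and silver staining need not show the halving or give equal intensities.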